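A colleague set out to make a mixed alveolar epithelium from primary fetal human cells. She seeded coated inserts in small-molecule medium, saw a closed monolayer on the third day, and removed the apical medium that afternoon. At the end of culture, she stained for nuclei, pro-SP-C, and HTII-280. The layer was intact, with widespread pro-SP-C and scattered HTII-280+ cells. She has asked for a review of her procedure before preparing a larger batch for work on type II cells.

The most useful change is to postpone the airlift. Air promotes surfactant production, so lifting at confluence seems sensible, but the sheet that closes first is largely type I-like. HTII-280+ type II cells accumulate on it afterward and do so better submerged. Her schedule switched to maturation before that population had built up.

The pro-SP-C staining offers little reassurance. Nearly all of these immature cells can express surfactant proteins alongside type I markers, so she should count type II cells by HTII-280 and identify type I cells by HTI-56.

For the next batch, she should proceed as follows.

1. Seed 50,000–60,000 cells/cm² on inserts coated with growth factor-reduced Matrigel.
2. Feed every two to three days with medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, and Jagged-1 peptide throughout. Extra submersion will not compensate for a medium in which the cells turn spindle-shaped.
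3. Leave medium in both chambers until day 14. Expect roughly a tenth of the cells to be type II, with a decline if submersion continues through the third week.
4. Remove the apical medium and allow 7–14 days in air to mature the established population. Seven days in each phase is a workable shortcut.
5. Assess maturation by junction imaging and phosphatidylcholine content. To claim secretion, she must assay apical washes.

The timing rests on limited evidence and may not hold for other cell sources or media. For each lot, she should stain submerged inserts on days 3, 7, 14, and 21, calculate 100 × HTII-280+ cells / total nuclei, and schedule lifting for the plateau. Counts per area will distinguish real accumulation from loss of other cells. Early-lifted and never-lifted inserts, harvested at the same final age, will show how much the new schedule gains and separate air exposure from aging.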